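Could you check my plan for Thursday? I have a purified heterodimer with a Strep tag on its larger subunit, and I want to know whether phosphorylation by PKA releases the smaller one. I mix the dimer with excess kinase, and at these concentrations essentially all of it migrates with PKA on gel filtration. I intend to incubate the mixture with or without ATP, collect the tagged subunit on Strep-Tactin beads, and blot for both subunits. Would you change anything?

Go ahead with the tagged subunit as bait. A subunit pulldown hides remodeling when the change is confined to a tiny kinase-bound share of the complexes, and then you would need to capture the kinase. Your gel filtration shows that essentially every dimer is engaged, so there is no large untouched pool to dilute the effect. Divide the small subunit's signal by the large subunit's in each eluate, and compare replicates with and without ATP. A lower ratio with ATP supports release, and a steady one argues against substantial dissociation.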